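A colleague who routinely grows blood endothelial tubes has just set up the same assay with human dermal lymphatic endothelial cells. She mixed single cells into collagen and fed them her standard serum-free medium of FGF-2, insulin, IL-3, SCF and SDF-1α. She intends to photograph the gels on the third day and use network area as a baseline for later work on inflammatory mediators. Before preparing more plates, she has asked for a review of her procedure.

Reusing the blood endothelial recipe is the customary start, but in lymphatic cells it yields mainly cords with few lumens, and these appear to disassemble. Her area measurement could therefore count failing cords as vessels. The essential change is to supply four drugs against regression from the outset. Excess contractility and regression signaling are the suspected problems, though neither is proven.

She should set up the next plates as follows.

1. Mix cells from passages 3–9 into 2.5 mg/mL collagen I at 2 million per mL, and allow 30 minutes for gelling.
2. Supplement Medium 199 with Reduced Serum Supplement II, which provides insulin, along with 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. Neither VEGF-C nor phorbol ester is required.
3. Add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, and feed as soon as the collagen sets. Reserve some gels for factors alone, and film both groups from seeding.
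4. Change the medium at 48 hours, retaining every factor and drug. Introduce test mediators at this point.
5. Fix at 72 hours, when branched, open tubes should be present. Stain for CD31, check lumens in confocal cross-sections, and quantify tube area at preset locations.

Her positive regression control should be 24 hours of TNFα and IFNγ, each at 10 ng/mL, with 1 µg/mL thrombin. For protection against that mixture, she can exchange tubacin for 10 µM TCS HDAC6 20b and add 25 µM SB415286.

If a mediator seems inactive, the drugs may be hiding its effect. She should remove them at 48 hours and compare gels with and without that mediator.

The supporting evidence is mostly pictorial and from one laboratory. Longer cultures and other cell sources need their own checks, and she should omit drugs individually before dropping any.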